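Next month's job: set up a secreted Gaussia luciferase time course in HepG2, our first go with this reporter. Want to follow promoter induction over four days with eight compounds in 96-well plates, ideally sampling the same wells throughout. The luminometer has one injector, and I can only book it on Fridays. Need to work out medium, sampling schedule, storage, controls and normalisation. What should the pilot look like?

I'd pilot one plate with vehicle, a known inducer, untransfected cells and medium blanks, plus constitutive Gaussia against all eight compounds to expose nonspecific effects.

1. Transfect in bulk and seed 10,000 cells per well in triplicate, in 100 µL phenol red-free DMEM with 10% FBS. Fill edge wells with PBS.
2. Collect a 24 hour baseline on Monday, then dose.
3. Collect and replace all medium daily, redosing, so each sample represents one day. Freeze sealed at −20°C, including Friday's.
4. On Friday, read 10 µL in white plates, injecting 50 µL of 20 µM coelenterazine (rested 30 minutes in darkness), with fixed timing because the flash fades quickly.
5. Normalise to each well's baseline, then matched vehicle. Check final viability and dilution linearity.

If expression fades by day four, I'd make a stable pool.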